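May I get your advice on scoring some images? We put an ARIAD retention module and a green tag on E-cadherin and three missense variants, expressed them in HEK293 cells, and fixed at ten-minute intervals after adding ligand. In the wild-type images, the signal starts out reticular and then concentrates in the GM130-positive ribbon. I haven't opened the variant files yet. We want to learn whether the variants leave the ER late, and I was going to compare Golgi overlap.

That comparison suits your cargo. A switch to surface staining is called for when normal protein is exported without visible Golgi buildup, as can happen with GluN1/GluN2A receptors. Your wild type already concentrates in the ribbon, so a delay has a signal to change.

Draw masks from GM130, calculate mean green intensity inside over mean intensity outside, and plot this against time for each construct. A later or weaker rise suggests impaired ER-to-Golgi transport. Accumulation is not consistent from lab to lab, so verify the wild-type rise in each transfection.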